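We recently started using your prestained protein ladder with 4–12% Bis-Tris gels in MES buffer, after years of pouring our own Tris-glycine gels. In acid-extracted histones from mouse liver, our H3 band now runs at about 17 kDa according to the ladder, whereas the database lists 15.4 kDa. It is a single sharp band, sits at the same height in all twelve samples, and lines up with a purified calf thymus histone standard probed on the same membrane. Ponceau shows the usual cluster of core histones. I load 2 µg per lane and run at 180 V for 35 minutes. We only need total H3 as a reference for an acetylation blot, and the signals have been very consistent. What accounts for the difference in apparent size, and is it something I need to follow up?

Nothing is wrong, and you don't need to follow it up. H3 routinely runs at about 17 kDa, for two main reasons:

1. Histones are small and very basic. Their positive charge partly offsets that of the bound SDS, so they migrate more slowly than their sequence mass predicts.
2. Prestained markers give approximate sizes, and their attached dyes make them migrate differently in Bis-Tris/MES than in Tris-glycine. Use the ladder's Bis-Tris/MES calibration values when labeling your blots.

A single sharp band that comigrates with purified histone is better evidence of identity than any ladder estimate. Keep your current loading and running conditions, continue normalizing acetylation to total H3, and save the image with the calf thymus standard for your antibody validation records.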